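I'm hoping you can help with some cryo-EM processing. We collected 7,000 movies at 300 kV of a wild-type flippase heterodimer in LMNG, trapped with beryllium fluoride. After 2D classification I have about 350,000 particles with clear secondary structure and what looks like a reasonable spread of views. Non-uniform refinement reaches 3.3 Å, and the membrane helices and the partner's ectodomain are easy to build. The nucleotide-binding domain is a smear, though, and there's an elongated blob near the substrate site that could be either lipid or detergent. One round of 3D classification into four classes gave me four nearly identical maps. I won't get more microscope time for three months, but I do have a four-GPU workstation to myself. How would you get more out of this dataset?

I'd use focused classification, treating the two regions separately. The N domain is often mobile, and global classification is dominated by the rigid core and micelle.

1. Run Bayesian polishing or reference-based motion correction, then CTF refinement and another non-uniform refinement.
2. Make a generous soft mask covering the whole N-domain smear. Classify without alignment into six to ten classes, trying T values of 20 to 60 in RELION or a 6 to 8 Å filter in cryoSPARC.
3. Refine promising classes, then locally refine the cytoplasmic domains together with tight priors, since the N domain alone is too small to align reliably.
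4. If classes form a continuum, use 3D variability analysis followed by 3DFlex. Failing that, dock a predicted domain into a low-pass filtered map and report it as flexible.
5. For the blob, locally refine the membrane region, then classify around the site and neighbouring helices. Look for a headgroup with polar contacts, a strong phosphate and two tails in both half maps, and compare lipid and LMNG fits.

Lipid is plausible in this E2P-like state, but leave ambiguous density unassigned. Lipid mass spectrometry on leftover sample could help now, and grids with added substrate would be a good use of your next session.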